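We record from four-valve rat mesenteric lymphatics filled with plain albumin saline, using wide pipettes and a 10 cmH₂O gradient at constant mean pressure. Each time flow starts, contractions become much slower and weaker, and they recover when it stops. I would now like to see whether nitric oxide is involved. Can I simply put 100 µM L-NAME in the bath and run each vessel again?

Yes, you can. Long segments tend to be unresponsive at gradients of 4 cmH₂O or less, probably from inadequate shear, and the remedy of adding luminal L-arginine can then defeat L-NAME. Your vessels already show clear, reversible inhibition in plain saline, so you need neither shorter segments nor a supplement, and no added arginine will compete with the blocker.

Record the control response, allow recovery, apply 100 µM L-NAME for 20–30 minutes, and repeat the same gradient. A smaller response, relative to the new baseline, supports a role for nitric oxide.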